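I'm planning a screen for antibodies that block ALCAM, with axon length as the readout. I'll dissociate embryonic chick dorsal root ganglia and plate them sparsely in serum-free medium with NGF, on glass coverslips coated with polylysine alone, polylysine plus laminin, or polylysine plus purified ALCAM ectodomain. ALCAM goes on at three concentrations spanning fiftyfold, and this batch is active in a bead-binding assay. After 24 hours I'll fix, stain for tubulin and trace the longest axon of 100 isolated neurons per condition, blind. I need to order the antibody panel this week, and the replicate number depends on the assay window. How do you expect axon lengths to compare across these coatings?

Your window is the extra length that ALCAM adds over polylysine, since that is all a specific blocking antibody can remove. So begin with what is already on the baseline coverslip.

Polylysine is there to hold cells and protein, but it is also a growth surface. Its positive charge grips growth cones without any particular receptor. NGF keeps the neurons alive, but it also drives extension. The baseline should therefore have real axons at 24 hours, and every ALCAM coverslip carries that same support.

Laminin adds something different. It engages integrins that strongly promote growth cone advance, so I expect clearly longer axons there. ALCAM can bind ALCAM on sensory neurons, but adhesion need not increase speed. Its roles in bundling and guidance may count for little in an isolated axon on a uniform surface that already offers a firm grip.

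Could a technical problem hide a large effect? Trypsin, if you use it, can strip surface ALCAM, but the neurons have a day to replace it. Serum-free medium limits competing adhesive proteins, and sparse plating limits growth along other cells, so both help. The bead assay argues against a dead batch, although it shows binding rather than growth promotion. Adsorption could bury some binding sites, but a fiftyfold range makes simple underdosing less likely. More protein also covers more polylysine, so it may merely exchange one adhesive contact for another.

Blind tracing of 100 neurons will estimate each condition well, but it cannot enlarge a small difference, and independent preparations remain your true replicates.

I expect laminin to give much the longest axons, perhaps twice the baseline or more, with all three ALCAM concentrations close to polylysine alone and no useful dose response. I would hold the antibody order until you have run this coating comparison once this week, since replicates cannot rescue an absent window. I am very confident about laminin, and put the chance that ALCAM gives too little to screen at about two in three.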